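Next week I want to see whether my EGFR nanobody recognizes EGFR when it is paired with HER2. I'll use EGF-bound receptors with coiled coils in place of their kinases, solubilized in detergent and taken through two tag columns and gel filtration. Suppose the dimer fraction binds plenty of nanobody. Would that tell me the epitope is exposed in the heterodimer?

I should check the fraction's composition before interpreting binding. Even after this purification, EGFR homodimers can represent about half the dimer particles in cryo-EM, and homodimers could supply my whole signal. I'll pass aliquots over excess HER2-specific resin and blank resin, then blot the flow-throughs for both receptors. If EGFR disappears with HER2 but passes the blank, little separate homodimer is present. Otherwise I'll size the leftover EGFR and, for a mixed pool, try replacing EGFR's dimerization arm with a glycine–serine linker, then recheck. I'll credit the heterodimer only with binding that homodimer cannot explain.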